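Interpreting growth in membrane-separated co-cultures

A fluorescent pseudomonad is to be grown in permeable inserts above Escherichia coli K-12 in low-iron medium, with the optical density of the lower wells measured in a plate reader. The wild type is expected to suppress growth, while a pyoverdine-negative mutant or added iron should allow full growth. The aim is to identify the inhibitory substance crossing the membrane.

Test purified pyoverdine at the concentration found in the lower wells before naming it as the inhibitor. Mutation and added iron switch off the same pathway, so anything dependent on that pathway would vanish in both controls. With Pseudomonas putida W15Oct28 against susceptible P. aeruginosa on iron-poor minimal agar, these controls remove antagonism that pyoverdine alone does not explain. Treat that as a reason to check a liquid system.

1. Filter the supernatant of an iron-poor casamino acid culture. Pass it over methanol-activated, water-rinsed C18, wash with water and elute with 70% acetonitrile. Evaporate the solvent and confirm purity by HPLC.

2. Measure pyoverdine beneath wild-type inserts and dose fresh wells to match, keeping the medium and indicator unchanged. Set up some with cell-free inserts and some with the mutant, and include iron-loaded and solvent controls. This is the deciding comparison. Full suppression by pyoverdine alone, relieved by iron loading, supports iron sequestration. Suppression only with the mutant present needs follow-up for growth rescue, signalling and synergy.

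3. Compare pyoverdine and activity across regulatory mutants and low-iron media, such as M9-glucose and casamino acids. Test all extracts under the same assay conditions. An inactive sample rich in pyoverdine shows that it is insufficient, though it may contribute.

4. Where pyoverdine falls short, extract wild-type and mutant supernatants with 0.4 volumes of ethyl acetate. Run reversed-phase HPLC with a final hold at 100% acetonitrile, because active material may elute only there. Assay all fractions and the aqueous phase, and allow for yields below a milligram per litre.

5. Delete other candidate pathways, such as lipopeptide synthesis. Weaker but persistent suppression suggests several contributors.

Record the suppression as dependent on the biosynthetic gene and low iron, and leave the substance unidentified until a pure compound reproduces it at the co-culture concentration.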